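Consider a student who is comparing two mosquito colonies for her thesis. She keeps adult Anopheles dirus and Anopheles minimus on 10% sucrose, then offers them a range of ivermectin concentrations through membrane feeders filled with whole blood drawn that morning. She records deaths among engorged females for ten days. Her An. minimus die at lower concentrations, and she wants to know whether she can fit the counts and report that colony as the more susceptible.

Counts like hers come from two sources of death. Some females would have died anyway, and the rest face a drug whose effect depends on its concentration, the meal carrying it and their earlier diet.

When would that mislead us? One occasion is when plasma stands in for blood. At matched concentrations, plasma kills fewer An. dirus but more An. minimus, while the controls look normal. You cannot even borrow the direction of the error from another species. The other occasion is when vitamins continue up to the fast, which can substantially raise the An. dirus LC50. Stopping them 48 hours after emergence avoids most of that rise and may improve control survival over sugar alone.

Now look at what she used. Her feeders held fresh whole blood, and her adults had only sucrose. She has nothing to correct, so we proceed in the ordinary way.

First, tabulate engorged females and day-ten deaths at each concentration, keeping the species separate and including the drug-free cups.

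Second, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h) to each species. Here C is the concentration in the meal, h is the slope and b is baseline mortality. Estimate b along with the other parameters, because losing a tenth or so of sugar-fed controls is unremarkable.

Third, plot each curve over the observed proportions. Check that the concentrations run from little added mortality to nearly complete killing, with some points in between.

Fourth, report both LC50 values and their ratio with confidence intervals, stating the meal and adult diet.

If the interval for the ratio supports a lower LC50 in An. minimus, her reading stands. Of these two colonies, it is the more susceptible to ivermectin in blood.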